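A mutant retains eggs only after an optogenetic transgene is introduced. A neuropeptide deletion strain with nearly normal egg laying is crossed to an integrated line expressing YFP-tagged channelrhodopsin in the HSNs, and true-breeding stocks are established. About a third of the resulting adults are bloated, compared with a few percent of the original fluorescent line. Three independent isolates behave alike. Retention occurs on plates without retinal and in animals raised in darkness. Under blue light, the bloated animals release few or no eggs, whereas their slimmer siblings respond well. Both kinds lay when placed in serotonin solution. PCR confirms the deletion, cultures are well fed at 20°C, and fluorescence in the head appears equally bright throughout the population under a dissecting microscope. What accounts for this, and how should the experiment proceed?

Most likely the transgene, now homozygous, disrupts HSN development in some animals, and the deletion or a linked mutation enhances this. Homozygous controls therefore won't cancel the damage. Retention without light or retinal excludes photoactivation, while the serotonin response shows that the muscles work. Head fluorescence says nothing about the HSNs.

Examine about 20 bloated and 20 slim adults at 40x or higher for missing or misplaced HSNs and axons that miss the vulva, ideally with an independent red marker. If anatomy is normal, suspect weakened HSN output that the peptide normally compensates for.

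Assay transgene heterozygotes, since one copy can spare the HSNs and still drive laying. Mate deletion males homozygous for the transgene to deletion hermaphrodites lacking it, and pick YFP-positive L4s, which must be cross progeny. Make wild-type controls likewise, and cross afresh for each experiment, because selfing regenerates homozygotes.

One copy may not be harmless in your mutant, so check HSNs in every genotype. If defects persist, select animals with intact neurons at late L4, identically in both genotypes, and report exclusions. Selecting slim adults could discard a real phenotype. Before attributing anything to the peptide, test rescue or a second allele, and preferably repeat with an independent, lower-expressing ChR2 insertion.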